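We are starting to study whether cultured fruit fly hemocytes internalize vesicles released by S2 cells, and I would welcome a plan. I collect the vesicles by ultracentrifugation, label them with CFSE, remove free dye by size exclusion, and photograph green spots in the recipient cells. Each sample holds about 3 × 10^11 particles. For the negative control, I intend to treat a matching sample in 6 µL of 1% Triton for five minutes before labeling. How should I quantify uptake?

A quick analysis would treat the Triton sample as empty, when it may give nearly as many spots as the untreated one. CFSE reacts with protein amines, and the column collects large particles of any kind. Surviving vesicles and protein aggregates can both pass.

1. Check the detergent supply. For 100 nm vesicles, the detergent-to-lipid ratio is roughly 10^11 times the microliters of 1% Triton, divided by the particle count. Yours is about two, which may be marginal. Pilot larger volumes and longer incubations.

2. Above all, find out what remains. Compare treated and untreated eluates by particle counting, fluorescence and electron microscopy. Bilayers after treatment indicate incomplete lysis. Fluorescent particles without bilayers suggest aggregates, so try further purification on a density gradient.

3. Prepare buffer, dye-only and identically processed unconditioned-medium samples. These reveal autofluorescence, dye carryover and particles from the medium. Even when all are dark, aggregates from the S2 cells remain possible.

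4. Give the hemocytes equal eluate volumes from equal starting material, since matching particle numbers afterward would conceal any loss. Include a dilution series to show that a large drop would be detectable.

5. Set a threshold from the blanks and measure fluorescent area above it, leaving out large autofluorescent debris. Calculate the residual as 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations.

A low residual supports a detergent-sensitive source. A high one leaves the source unresolved without disproving uptake, and you should then report cell-associated CFSE-labeled material. A nonsignificant difference can still hide a partial reduction.

The direct evidence comes from one tumor vesicle source in a variable assay, and these precautions are reasoned rather than validated. Your fly material may behave differently, which the eluate comparison will help you judge.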